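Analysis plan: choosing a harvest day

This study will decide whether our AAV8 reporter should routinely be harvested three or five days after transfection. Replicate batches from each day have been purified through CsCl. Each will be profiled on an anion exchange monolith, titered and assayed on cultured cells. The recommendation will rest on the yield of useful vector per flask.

All profiles will use 10 mM MgCl₂ in both pH 9.0 eluents, since 2 mM is unvalidated for AAV8. Magnesium-free runs would inflate main-peak yield by including full capsids with exposed VP1 N-termini, which also pass through CsCl.

We will collect, neutralize and titer the main and late peaks separately, then compare harvests by main-peak genomes. Late material will be identified by VP1-unique-region antibody binding to intact particles, because deamidation scarcely distinguishes it. Its reduced potency is tentative, so transduction at several matched doses will determine how much we discount it.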